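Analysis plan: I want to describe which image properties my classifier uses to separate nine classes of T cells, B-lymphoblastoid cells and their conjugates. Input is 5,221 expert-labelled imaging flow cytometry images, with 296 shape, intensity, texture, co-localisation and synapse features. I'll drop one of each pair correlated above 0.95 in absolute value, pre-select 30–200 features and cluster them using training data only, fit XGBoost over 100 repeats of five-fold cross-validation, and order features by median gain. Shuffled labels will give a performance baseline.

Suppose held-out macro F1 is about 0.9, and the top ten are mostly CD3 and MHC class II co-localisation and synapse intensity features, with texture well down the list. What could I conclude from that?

A held-out macro F1 near 0.9, against a shuffled baseline probably around 0.1, would mean that your features reproduce the expert labels well across the classes. With selection confined to training data, the ranking describes a model that has learned something real.

One thing that could distort it is the remaining correlation. Features correlated below 0.95 can still substitute for each other, and gain can favour whichever the trees pick first. That could easily reorder your top ten. To reverse the broad result, though, it would have to consistently favour co-localisation and synapse intensity over texture across 500 fits. Your pruning and clustering make that less likely, and the leading features are just those that should distinguish a true contact from two neighbouring cells.

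You might also worry about circularity, since the experts probably judged the same marker overlap and enrichment when labelling. That would matter if you were claiming to discover what drives synapse formation, but it does not undermine a description of what the classifier uses.

You can conclude that this classifier separates the nine annotated classes well and that, measured by gain, its most informative features are mainly CD3 and MHC class II co-localisation and synapse intensity, with texture contributing less. Present these as feature families, alongside how often each feature was selected, and avoid reading much into the exact order. Texture's low rank means that it added less given the other features, so it could still be informative alone or for a particular pair of classes.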